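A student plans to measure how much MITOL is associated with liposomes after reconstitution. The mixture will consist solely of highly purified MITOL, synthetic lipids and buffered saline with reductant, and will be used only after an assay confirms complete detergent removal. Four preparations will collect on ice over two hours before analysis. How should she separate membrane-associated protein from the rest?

The usual worry is that leftover detergent keeps protein soluble, but the assay excludes that.

Less obviously, the samples wait before separation, and any reaction still running would make them report a later state than the one intended. In cell homogenates, MITOL can leave the membrane despite spanning it four times. The probable agent is the ATP-driven extractor p97, which is why its inhibitor NMS-873 is added at lysis.

Active extraction needs both machinery and fuel. This mixture has no p97, no other cellular extractor and no ATP, so that reaction cannot occur and the inhibitor would have no target.

Ordinary flotation will serve. She should place each sample beneath a density gradient and centrifuge so that liposomes rise, leaving free protein and aggregates below. She can then blot equal proportions of every fraction and divide the floating signal by the total.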